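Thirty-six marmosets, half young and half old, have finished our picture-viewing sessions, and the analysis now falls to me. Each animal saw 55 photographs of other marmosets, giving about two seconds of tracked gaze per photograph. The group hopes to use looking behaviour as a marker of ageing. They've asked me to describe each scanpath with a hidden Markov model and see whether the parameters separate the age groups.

A handful of fixations rarely pins down a hidden Markov model, so the fitted parameters depend partly on the random start. Averaging over photographs may leave enough of that variation to flip significance. Fitting once and permuting ages would hide this, since the fits stay frozen throughout.

So I'll choose ten seeds up front and rebuild all the models ten times, keeping state number and order consistent. Each time, I'll cross-validate a classifier per photograph on one principal component, estimating all preprocessing from the pooled training animals. Then I'll swap age labels among animals 2,000 times and cross-validate again. Those scores ought to centre on 50%, and a clear excess means checking for leakage.

The group will get the mean, median, empirical chance and p-value from every seed, however unflattering. A marker that's significant under only some seeds is fragile. Evidence on the size of this problem is limited and may not transfer to marmosets, so I'll judge it from our own spread. I'll check ordinary fixation counts and durations too, before anyone concludes that age leaves gaze unchanged.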